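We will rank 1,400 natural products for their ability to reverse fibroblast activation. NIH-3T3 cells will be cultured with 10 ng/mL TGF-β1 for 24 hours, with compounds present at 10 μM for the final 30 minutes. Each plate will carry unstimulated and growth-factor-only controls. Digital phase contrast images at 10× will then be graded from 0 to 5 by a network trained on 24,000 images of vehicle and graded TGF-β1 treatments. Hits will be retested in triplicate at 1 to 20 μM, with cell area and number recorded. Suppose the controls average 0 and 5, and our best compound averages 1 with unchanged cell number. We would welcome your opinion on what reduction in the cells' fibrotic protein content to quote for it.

The score has to be traced back to what each step does to the cells. TGF-β1 acts for 24 hours, changing shape while proteins such as collagen and α-smooth muscle actin accumulate. The network learns appearance from cells in which those changes develop together. The compound, however, acts for only 30 minutes. That is ample time to relax actomyosin, loosen adhesion to the plastic or alter cell volume, but the accumulated proteins turn over in hours to days. Even a complete halt to synthesis would leave most of them present, and disassembled stress fibres retain their actin within the cell. Unchanged cell number excludes only cell loss.

Solvent, cooling and pipetting can also alter shape, while coloured or precipitated compound can disturb the image. A matched late vehicle addition and inspection of the images would address these, and shared handling is unlikely to explain one outstanding hit.

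No protein reduction should be quoted, least of all 80%. Protein content is probably close to that of the growth-factor-only controls, and the supported result is a fall in morphology score from 5 to 1 within 30 minutes. Testing reversal requires treating activated cells for roughly 24–72 hours, then measuring collagen I and α-smooth muscle actin per cell against time-matched controls.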